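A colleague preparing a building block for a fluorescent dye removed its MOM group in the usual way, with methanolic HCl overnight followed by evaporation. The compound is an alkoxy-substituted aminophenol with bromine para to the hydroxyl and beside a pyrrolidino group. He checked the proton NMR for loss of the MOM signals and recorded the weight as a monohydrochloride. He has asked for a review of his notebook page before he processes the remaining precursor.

Switch to HBr, made from acetyl bromide in methanol, for the remaining material. On a ring this electron-rich, HCl can cause both bromine loss and replacement by chlorine, and either impurity could be carried into the dye. The probable route is reversible removal of bromine from the protonated ring. Chloride opens a path to chlorination, while bromide forms Br₂ that can reverse the loss.

His NMR check does not clear the first batch, because the chloro analogue has the same aromatic splitting. He should run LC-MS, seeking a 3:1 pair 44 units below the ⁷⁹Br product ion and a halogen-free ion 78 below it.

For the repeat, he should dissolve the free base in dry methanol (0.1 M), without scavengers, and gradually add 0.30 mL of acetyl bromide per mmol at −60 °C. Thirty minutes cold is followed by about 12 hours at room temperature. When conversion is complete, vacuum evaporation gives the hydrobromide, whose composition needs halide analysis. These conditions are not broadly tested, so a small run should pass the same LC-MS check before scale-up.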